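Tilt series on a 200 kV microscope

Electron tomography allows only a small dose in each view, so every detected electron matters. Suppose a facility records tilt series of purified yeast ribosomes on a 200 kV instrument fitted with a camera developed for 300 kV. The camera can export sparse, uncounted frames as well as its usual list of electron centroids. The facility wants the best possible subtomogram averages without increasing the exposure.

Export the uncounted frames and treat wide events separately. Below the camera's design voltage, more electrons leave extended tracks, probably through backscattering. The weak end of a track displaces its centroid, whereas the strongest pixel tends to remain near the impact. That pixel is the safer single coordinate, but distributing the count is preferable because it softens the noise from doubtful positions.

Apply the gain reference, threshold, and collect touching pixels into events. Give each pixel of an event spanning five or more pixels an equal fraction of one count. Retain sub-pixel centroids for the rest, since spreading everything sacrifices good positions. Then repeat motion correction, tilt alignment and averaging.

At 200 kV, roughly one event in ten is wide, so expect a signal-to-noise gain approaching a tenth at half Nyquist. The benefit is larger at 120 kV and slight at 300 kV.

Experience is limited to one detector model. Compare rules and cutoffs locally under fixed alignments, using 2FSC/(1 − FSC), where FSC is the half-map Fourier shell correlation.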